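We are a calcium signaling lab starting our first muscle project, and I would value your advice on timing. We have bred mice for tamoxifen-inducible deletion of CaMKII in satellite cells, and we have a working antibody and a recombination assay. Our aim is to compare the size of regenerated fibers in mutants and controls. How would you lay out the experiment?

Most people injure once, a week or two after tamoxifen, but that risks testing cells that still contain CaMKII. The protein can outlive its gene by three months or more during quiescence, masking a real requirement.

I would let a full cycle of regeneration clear it first. Treat all genotypes alike and include animals carrying only Cre. After six successive days of tamoxifen, continue weekly to week 8, then injure with cardiotoxin. Over the next eight weeks, dividing cells should dilute their CaMKII and contribute knockout nuclei to new fibers.

At week 16, use your antibody to blot myoblasts from the repaired muscle of a dedicated cohort, since your recombination assay cannot demonstrate protein loss. Check fiber size and Pax7-positive cells for carried-over defects. When the mutant band is absent, reinjure the same muscle in six to eight mice per group and measure fiber area 14 days later.

Anticipate a small reduction, which could originate in the fibers themselves. Persistence is not firmly established, so also try your antibody on satellite cells harvested before any injury.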